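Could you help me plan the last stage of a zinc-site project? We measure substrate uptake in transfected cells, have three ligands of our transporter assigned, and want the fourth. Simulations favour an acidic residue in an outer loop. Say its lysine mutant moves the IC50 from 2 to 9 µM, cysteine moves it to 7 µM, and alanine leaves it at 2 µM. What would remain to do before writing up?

The unchanged alanine value stands out, because removing the proposed ligand would have cost nothing. In cell-expressed dopamine transporter, lysine and cysteine raise the zinc IC50 severalfold at such a position, which probably never binds the metal. Assume your shifts could be equally deceptive, however stable the simulations. Labs get differing results, so measure your residue's distance to zinc in any zinc-bound experimental structure. Unless you find about 2–2.5 Å, leave the fourth ligand unassigned, reconsider the loop, and try alanine at other nearby candidates, following whichever weakens high-affinity inhibition.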